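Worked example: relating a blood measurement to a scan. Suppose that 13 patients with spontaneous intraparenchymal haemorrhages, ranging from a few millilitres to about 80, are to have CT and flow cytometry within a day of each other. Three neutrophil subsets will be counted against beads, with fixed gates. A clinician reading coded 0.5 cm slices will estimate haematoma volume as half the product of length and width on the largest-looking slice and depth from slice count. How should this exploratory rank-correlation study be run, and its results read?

Your volume estimate only has to put the patients in about the right order, so I would judge its errors on that basis. Choosing the slice and borders by eye adds rater variation, and the ellipsoid formula tends to overestimate irregular or lobulated bleeds. Errors of roughly 10 to 30% are plausible, with the 0.5 cm slices mattering most for the smallest lesions. However, your volumes span something like twentyfold. A consistent overestimate changes no ranks, and the remaining error will mostly swap near neighbours. Substantial reordering would need errors approaching twofold in several patients, which is unlikely. With coded scans, the reader also cannot be steered by the cell counts, so I would expect at most a slight weakening of any real correlation.

Timing deserves a thought too, because neutrophil counts change after a bleed and haematomas can expand early. This would matter if large bleeds were systematically sampled at a different stage from small ones. Nothing you describe suggests that, so it is enough to record the time from onset and use the scan nearest the blood draw.

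I would run the study as planned. Use one rule for borders and slice counting, exclude oedema and intraventricular blood, and multiply the slice count by 0.5 cm to get depth. Process the blood after a short, consistent delay, then calculate Spearman's correlation between volume and each subset's absolute count, showing all three scatterplots. With 13 patients, a coefficient needs a magnitude of about 0.56 to reach a two-sided 5% level, or roughly 0.67 allowing for three comparisons. Read a strong coefficient as a preliminary association between that subset and haematoma size, without implying causal direction, and a weak one as inconclusive. The volume method is adequate for this purpose, and the number of patients is the main limit.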